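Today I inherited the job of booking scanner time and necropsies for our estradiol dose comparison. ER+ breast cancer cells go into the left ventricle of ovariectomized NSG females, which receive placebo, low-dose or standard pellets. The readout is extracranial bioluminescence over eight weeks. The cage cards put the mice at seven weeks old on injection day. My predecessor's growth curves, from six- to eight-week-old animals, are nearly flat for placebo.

Ordinarily I would schedule from the existing curves, whose weakness is that they describe only hosts of that age. Beyond a year, mice can develop extensive body and brain metastases with neither pellets nor ovaries, and I would have to expect sick placebo animals. These mice are seven weeks old and will finish before four months, so that concern does not apply. I will use the curves as they stand, book the earliest necropsy slots for the standard dose, and expect little body burden with placebo. Every cage gets routine monitoring.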